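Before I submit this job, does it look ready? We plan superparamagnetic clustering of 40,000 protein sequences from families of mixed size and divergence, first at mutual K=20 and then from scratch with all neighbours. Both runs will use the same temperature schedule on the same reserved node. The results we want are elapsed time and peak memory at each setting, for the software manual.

Your second run relaxes the neighbour limit for everything, including items that the first run groups well. Such items gain links and can be misassigned, probably because group boundaries blur. In protein clustering, a much larger K can put most of the added errors among previously clustered sequences, with newcomers mostly correct. That is the reason for raising K gradually and freezing assignments when building a family catalogue.

For it to mislead you, however, your conclusion would have to depend on the assignments being right. You are reporting time and memory. Some proteins may well end up in worse clusters, but the resources used will still be the true cost of that setting. Submit both fixed-K runs as written, and report the figures with the hardware and temperature schedule.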